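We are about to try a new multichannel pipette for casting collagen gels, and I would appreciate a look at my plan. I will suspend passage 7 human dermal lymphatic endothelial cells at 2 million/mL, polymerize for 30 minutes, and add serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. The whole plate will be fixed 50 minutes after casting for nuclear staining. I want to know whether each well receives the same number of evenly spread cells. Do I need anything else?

A count taken within an hour of casting reflects how the cells were mixed, dispensed and trapped in the gel. Your medium is fine for that purpose.

The feed becomes an issue when these cells are kept for two or three days to make tubes. On the five factors alone they form mostly cords that appear to fall apart, which is why such cultures receive forskolin, IBMX, SB239063 and tubacin from the first feed. Your whole plate will be fixed at 50 minutes, so whatever the cells might later have built cannot alter your readout.

Keep the collagen suspension cold, mix it gently between dispenses, and record which pipette channel fills each well. After staining, collect stacks through the gel at the same predetermined positions in every well. Convert the nuclear counts to cells per imaged volume and compare them with your target of 2 million/mL. Then compare channels to detect uneven delivery, and upper with lower planes to detect settling.

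Run the plate as you have described it, with no drugs added.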